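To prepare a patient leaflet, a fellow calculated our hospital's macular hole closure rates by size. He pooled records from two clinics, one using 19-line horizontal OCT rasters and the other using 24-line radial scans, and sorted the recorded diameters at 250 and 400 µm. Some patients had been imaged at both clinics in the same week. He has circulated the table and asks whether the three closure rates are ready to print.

Separate the diameters by scan pattern before calculating any rate. Radial scans can capture the true minimum linear diameter, which is the tightest gap along the hole's broadest axis. That axis is tilted away from horizontal in roughly three quarters of cases, so rasters tend to fall short. The same hole could be medium at one clinic and large at the other, and the pooled groups mix different sizes.

The fellow should next take the eyes imaged both ways, average the radial-minus-horizontal differences, and plot them against size. He can expect around 50 µm, but that figure has not been widely verified and his own is preferable.

He should then rebuild the table, using radial values unchanged wherever they exist and adding his offset to raster-only holes unless they are known to be round. Holes reading about 210 to 250 or 360 to 400 µm will probably move up. These reassignments are uncertain, so he should check how far they shift the rates.

The leaflet's groups must match how its readers are scanned. Comparisons with trials that measured horizontally still need the raw horizontal values.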